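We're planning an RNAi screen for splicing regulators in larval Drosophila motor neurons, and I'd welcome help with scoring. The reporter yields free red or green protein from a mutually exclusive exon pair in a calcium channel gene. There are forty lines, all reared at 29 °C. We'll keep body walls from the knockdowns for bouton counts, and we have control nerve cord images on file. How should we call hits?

Look at where your baseline and your test material would come from. When controls represent one region of a cell and treated samples another, any regional difference gets credited to the treatment. A soluble signal is no guarantee against this.

Your nerve cords contain somata and your body walls contain terminals, where these reporters show a stronger preference for the dominant exon. The cause is unknown, and with evidence from only one gene there is no conversion factor. Against your archive, inert lines could seem to promote the dominant exon, while real knockdowns that weaken it could look normal.

Score knockdown terminals against fresh control terminals from the same identified neurons, at fixed settings. Retest candidates with a fluorophore-swapped reporter, imaging somata too. Within each compartment, multiply red/green from the construct where exon B is red by green/red from the one where B is green, and take the square root to get the calibrated B:A ratio. Keep hits that move toward the same exon in both constructs, relative to controls from the same compartment.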